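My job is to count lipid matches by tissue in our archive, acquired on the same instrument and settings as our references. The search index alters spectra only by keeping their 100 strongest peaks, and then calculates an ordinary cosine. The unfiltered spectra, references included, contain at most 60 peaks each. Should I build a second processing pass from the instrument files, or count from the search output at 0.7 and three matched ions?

Instrument bias is the obvious worry, but everything shares one instrument and method.

The index is more interesting. Fast searches can greatly overcount, probably because simplifying a spectrum drops peaks that would spoil the match, and then every hit needs rescoring from raw data. For that to happen, though, something must be dropped. A cap of 100 removes nothing from a list of 60, so this index holds the full spectra. A second pass would repeat the same arithmetic on the same numbers.

I'll count from the search output, join the tissue labels, and report the matches as putative.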